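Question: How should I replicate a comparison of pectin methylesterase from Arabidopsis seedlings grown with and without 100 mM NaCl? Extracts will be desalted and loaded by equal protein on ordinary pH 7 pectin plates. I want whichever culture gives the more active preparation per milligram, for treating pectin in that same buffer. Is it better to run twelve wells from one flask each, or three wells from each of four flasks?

Best answer: Salt may stunt the seedlings, but loading by protein allows for their size. Your design does take an enzyme out of the conditions being compared, which hides any regulation that depends on them. Salt probably stimulates existing pectin methylesterase in the wall, and a common plate misses that.

However, you will use the enzyme in the buffer you test it in. Any stimulation lost on extraction is equally lost to your application, so it cannot change which preparation serves you better.

Use the ordinary plates and four independent flasks per treatment. Put both treatments on each plate, average each flask's three wells, and compare the flask means.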